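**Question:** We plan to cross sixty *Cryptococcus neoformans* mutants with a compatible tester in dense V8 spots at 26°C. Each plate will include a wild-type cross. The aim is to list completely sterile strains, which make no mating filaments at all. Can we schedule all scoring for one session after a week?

**Model answer:** Poor medium could mimic sterility, but the wild-type crosses would reveal it. A subtler issue is the single delayed inspection, which misleads whenever early differences are erased. During simulated digestion, for instance, a drug's aqueous concentration can crash and partly recover before the final sample. Similarly, a mating-repressor mutant can filament at eight hours yet show a reduced fringe later. Labs differ on this, so claims about direction need checking against onset and the interior of a dilute spread.

That error requires ranking fringes by strength, whereas this screen records presence or absence. An early starter with a thin fringe still counts as filamenting, and ordinary spots are adequate for detecting complete sterility. Book the single session, and list the crosses without filaments.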